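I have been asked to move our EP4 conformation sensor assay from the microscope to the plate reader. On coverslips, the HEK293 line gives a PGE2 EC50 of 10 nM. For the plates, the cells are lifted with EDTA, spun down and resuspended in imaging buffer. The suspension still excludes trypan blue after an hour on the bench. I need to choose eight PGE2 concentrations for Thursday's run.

Can I build the series around 10 nM? I would doubt that number if I were permeabilizing the cells or breaking them up. Prostanoid receptors can lose affinity under those conditions, even with an unamplified sensor in the same buffer, and for membranes I would allow for an EC50 about 10 to 30 times higher. Laboratories have had mixed results on this, so anyone making that move should check it against intact cells.

My cells exclude trypan blue, though, so their plasma membranes are whole. I am going from intact cells on glass to intact cells in a well, and the coverslip value is the right starting point.

I will use 0.1, 1, 3, 10, 30, 100, 300 and 1,000 nM, plus vehicle, in triplicate. With a Hill slope of one, the top dose should give about 99% of maximum. I will express each response as a change from that well's baseline, subtract the vehicle response, confirm the plateau and fit the usual logistic curve. The range needs no upward adjustment.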